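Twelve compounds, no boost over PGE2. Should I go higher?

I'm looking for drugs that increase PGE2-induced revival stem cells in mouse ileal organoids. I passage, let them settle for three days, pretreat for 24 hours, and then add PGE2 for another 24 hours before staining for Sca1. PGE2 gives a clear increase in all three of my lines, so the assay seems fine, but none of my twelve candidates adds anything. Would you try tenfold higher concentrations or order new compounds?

Keep the compounds and concentrations, and repeat with addition on Day 1.

YAP, which drives the revival state, switches on by itself for roughly the first 72 hours of culture and then declines. A drug that prolongs this activity but cannot start it has little to work with once your organoids have settled. PGE2 induces Sca1 both early and late, although more strongly early, so your control can pass while a real enhancer shows nothing.

1. Plate fragments on Day 0. Set up vehicle, compound, PGE2 and combination wells for each line. These age-matched controls account for the passaging background.
2. Add compound or vehicle on Day 1. Include 500 µM melatonin as a reference enhancer, to check that you can detect potentiation.
3. Refresh on Day 2, with or without 500 nM PGE2. Use less if the response saturates. These 24-hour exposures are starting points.
4. Harvest on Day 3 and measure the Sca1+ percentage among live cells. Measure death directly, since poor budding may reflect reversible quiescence.
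5. For each biological replicate, calculate (combination − PGE2 alone) − (compound alone − vehicle). Reproducibly positive values indicate a more than additive effect. Confirm those hits with Clu expression.
6. Alongside this, stain untreated wells for nuclear YAP daily through Day 4, and make sure your dosing precedes the fall.
7. For hits and important negatives, compare Day 1 and Day 3 addition with equal exposures, measuring active YAP and its targets. An effect seen only early suggests that the drug sustains existing activity.

For now, record your results as "no enhancement with Day 3 addition; untested during the early YAP-active window."

Your candidates may still be inactive. The evidence for this timing effect comes from one compound at a high concentration, and its action on YAP retention or stability is inferred. Direct YAP activators and drugs using other pathways may not need early dosing.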